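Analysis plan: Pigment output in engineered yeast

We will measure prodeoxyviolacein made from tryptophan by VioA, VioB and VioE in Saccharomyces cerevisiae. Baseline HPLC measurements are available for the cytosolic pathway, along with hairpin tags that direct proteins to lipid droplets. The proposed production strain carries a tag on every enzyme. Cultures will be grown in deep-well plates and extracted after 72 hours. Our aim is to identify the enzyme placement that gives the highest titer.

All three tagged enzymes would share one limited surface, where competition could outweigh any channeling. We will therefore first compare the parent with three singly anchored strains: VioE facing inward, VioE facing outward, and VioA facing outward. VioE takes priority because its substrate most favors oil.

Only fusions that beat the parent will be combined. The primary measure for each combination will be its titer divided by that of the best single fusion, with a confidence interval. Because co-anchoring does not lower yield in every lab, this ratio will decide whether we adopt it.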